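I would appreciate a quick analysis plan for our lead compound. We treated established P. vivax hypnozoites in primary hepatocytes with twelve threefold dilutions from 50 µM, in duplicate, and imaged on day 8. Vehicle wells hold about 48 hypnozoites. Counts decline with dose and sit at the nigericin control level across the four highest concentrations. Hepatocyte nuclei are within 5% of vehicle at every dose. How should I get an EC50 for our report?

Fit all twelve concentrations in the ordinary way. Hypnozoite counts can mislead when a dose damages hepatocytes enough to stall parasite clearance, making the numbers climb again. Your nuclei hold steady throughout and your counts stay down, so there is nothing to exclude or retest on that account. Convert each well to inhibition using 100 × (vehicle − test)/(vehicle − nigericin), and fit a four-parameter sigmoid against log concentration. Report the EC50 with its confidence interval and the maximum inhibition, and state that the concentration causing 20% nuclei loss exceeds 50 µM.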